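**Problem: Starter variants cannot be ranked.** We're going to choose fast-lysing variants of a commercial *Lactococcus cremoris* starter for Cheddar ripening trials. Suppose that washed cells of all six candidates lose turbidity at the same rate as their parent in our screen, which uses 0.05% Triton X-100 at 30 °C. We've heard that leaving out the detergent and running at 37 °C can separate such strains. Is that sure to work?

No. It reveals a difference that Triton hides in washed, exponential-phase *L. lactis* IL1403 derivatives, but this is not established for other starters or for cheese.

Check by testing three independent cultures per strain, with and without Triton, at 30 and 37 °C. If space is short, try plain phosphate buffer at 37 °C first. Compare the percentage fall in blank-corrected OD600 within each condition, and read for longer if little lyses. Where variants outpace the parent by more than cultures vary, record the condition and take those candidates into the ripening trial.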